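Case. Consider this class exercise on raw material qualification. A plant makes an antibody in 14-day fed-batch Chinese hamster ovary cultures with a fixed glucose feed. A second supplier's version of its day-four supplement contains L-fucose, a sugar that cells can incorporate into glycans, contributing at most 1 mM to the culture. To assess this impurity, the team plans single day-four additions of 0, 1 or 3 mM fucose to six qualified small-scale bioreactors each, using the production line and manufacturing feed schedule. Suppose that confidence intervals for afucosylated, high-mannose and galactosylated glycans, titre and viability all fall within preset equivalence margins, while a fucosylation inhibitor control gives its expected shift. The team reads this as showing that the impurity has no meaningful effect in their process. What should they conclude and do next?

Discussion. My first question is whether this null result could hide a real effect. I know that CHO cells can salvage free fucose into GDP-fucose, the donor for core fucosylation, so a fall in afucosylated antibody is plausible and could matter for effector function. However, they also make that donor from glucose, and their antibodies are usually highly fucosylated already. Little response to extra fucose is therefore biologically unsurprising.

Might the test have missed a condition in which salvage matters, such as glucose running low late in culture or a clone with weak fucose synthesis? That would trouble me with a substitute line or richer feeding. Here the production line receives the manufacturing feed schedule in qualified reactors, so any such limitation should already be represented.

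Could a single addition be consumed too early to mimic real exposure? The supplement itself arrives on day four, so the spike reproduces its timing. The doses cover both the maximum contribution and three times that amount. Having 1 mM in the design also removes the worry that an effect at the real level might reverse at a higher one.

That leaves an insensitive measurement. The inhibitor pushes afucosylation up, whereas fucose should push it down, so the control alone does not prove sensitivity to a small decrease. But the conclusion rests on confidence intervals inside preset equivalence margins, with six reactors per dose. Noisy data would have widened those intervals and made passing harder. If baseline afucosylation is too low to fall by a meaningful amount, that supports the team's reading too.

Finally, the new supplement might differ in other ways, but the team's claim concerns only this impurity, and adding fucose alone tests exactly that.

None of these objections survives, and I am confident the team is right. They should conclude that day-four fucose at up to 3 mM has no meaningful effect on the measured glycans, titre or viability in this process, document the threefold margin, close the fucose question without further experiments, and continue with the ordinary qualification of the second supplier.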